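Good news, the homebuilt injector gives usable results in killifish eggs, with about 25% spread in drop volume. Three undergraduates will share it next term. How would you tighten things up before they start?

I'd standardise the needles and make calibration routine, since tip variation is the likeliest source of spread. A 25% spread in volume is only about 8% in diameter, so some may simply be measurement error.

1. Measure ten drops in oil from one needle, then repeat with two more. Differences between needles point to the tips, while scatter within one suggests leaks, partial clogs or pulse timing.
2. Save one puller program and break tips to a fixed size against a graticule. Keep the taper short and stiff for the tough chorion.
3. Check the seals, shorten soft tubing and fix the pressure, leaving pulse length as the only adjustment. Avoid the shortest pulses, which are least repeatable.
4. Spin the injection mix for five minutes and include about 0.05% phenol red to reveal failed shots.
5. Calibrate every needle, and recheck every 20 to 30 eggs or after a clog. A 1 nL drop is 124 µm across, and within 15% of target volume is a sensible goal.
6. Have each student practise with dye until their next-day survival approaches that of uninjected siblings.
7. Leave a one-page protocol and a log of operator, needle, drop size and survival.

Have every student inject both controls and treatments, so that operator differences can't masquerade as results. If your experiments already tolerate 25%, there's no need to rebuild anything.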